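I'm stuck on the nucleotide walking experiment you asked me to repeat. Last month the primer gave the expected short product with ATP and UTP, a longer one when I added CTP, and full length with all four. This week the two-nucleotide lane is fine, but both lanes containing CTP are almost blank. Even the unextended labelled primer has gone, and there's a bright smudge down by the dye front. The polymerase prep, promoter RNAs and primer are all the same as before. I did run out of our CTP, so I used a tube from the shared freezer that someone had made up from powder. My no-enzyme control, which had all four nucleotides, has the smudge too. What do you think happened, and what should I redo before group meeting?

The borrowed CTP is almost certainly contaminated with RNase. The primer disappears only where that tube was used, even without polymerase, and the smudge is your label on tiny fragments. The good two-nucleotide lane clears the other reagents.

To confirm it, incubate primer in reaction buffer with water, the borrowed CTP or fresh CTP, using your usual time and temperature. Only the borrowed CTP should give the smudge. Mark that tube as suspect and warn its owner. I wouldn't try rescuing it with heat or inhibitor, since many RNases survive both.

Get a commercial RNase-free 100 mM CTP solution, or borrow an unopened one, and aliquot it with filter tips. Discard any mixes containing the old CTP, and replace working stocks you might have entered with the same tip.

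Before group meeting, repeat all three nucleotide conditions on one gel, alongside untreated primer and a no-enzyme control with all four nucleotides. Put the CTP test on that gel too, leaving an empty lane between the sets, and you can finish in a day. If fresh CTP also gives a smudge, replace the water and tubes you used to dilute it.

If you can't get clean CTP in time, show last month's gel with this week's control as the explanation. Nothing here undermines your earlier result.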